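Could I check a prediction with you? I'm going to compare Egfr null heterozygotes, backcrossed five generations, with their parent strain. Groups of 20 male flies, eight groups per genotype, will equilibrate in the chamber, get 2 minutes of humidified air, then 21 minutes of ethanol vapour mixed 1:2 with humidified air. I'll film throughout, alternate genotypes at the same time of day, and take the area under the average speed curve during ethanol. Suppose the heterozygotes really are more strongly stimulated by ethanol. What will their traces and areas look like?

I'll start with what the camera measures, which is walking speed, whatever its cause. Ethanol vapour normally produces a brief startle to the smell, a lull, and then sustained hyperactivity as ethanol accumulates in the body. The area adds all of these to the flies' ordinary walking.

Could I get a larger area with no extra drug stimulation at all? A stronger startle would add some, but it occupies roughly one minute of the 21, so it would have to be enormous to rival a sustained difference. I would see a taller opening spike followed by overlapping curves. Generally livelier flies could also give a larger area, but they should already be faster during the humidified air. Your recording distinguishes both cases, and I have no particular reason to expect either to dominate.

Could real stimulation be hidden? If the heterozygotes also became sedated sooner, they might peak higher and then slow down, leaving an equal or smaller area. That would require enough immobility to cancel many minutes of extra running. One part ethanol vapour to two parts air is a fairly mild exposure, so I expect 21 minutes to fall mostly within the stimulant phase. Stronger stimulation also needn't mean earlier sedation, and any loss of posture would be visible on the film.

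So I expect similar low speeds in air, followed by a startle spike and a dip in both genotypes. Over the next several minutes, the heterozygotes' trace should climb above the parent strain's, reach a higher broad peak or plateau, and stay higher for most of the exposure, perhaps easing towards the end. Their mean area across the eight groups should be larger, with most of the difference coming from that sustained phase.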